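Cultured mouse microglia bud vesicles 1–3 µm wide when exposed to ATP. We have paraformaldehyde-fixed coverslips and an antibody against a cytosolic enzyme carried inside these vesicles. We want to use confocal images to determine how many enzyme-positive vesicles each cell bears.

Your count equals the original positive vesicles multiplied by the fraction retained and the fraction of those stained. Detergent admits antibodies but lowers retention, because fixation barely stabilizes lipids. On macrophages, even 0.01% SDS with 0.004% Triton X-100 can detach vesicles.

Therefore, replace routine permeabilization with 0.0015% SDS and 0.0006% Triton in PBS for 8 minutes at room temperature, followed by one gentle wash. Retention may still be only half, so your count is a minimum. These amounts rest on limited macrophage evidence, so compare your microglia's transmitted-light counts before and after staining.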